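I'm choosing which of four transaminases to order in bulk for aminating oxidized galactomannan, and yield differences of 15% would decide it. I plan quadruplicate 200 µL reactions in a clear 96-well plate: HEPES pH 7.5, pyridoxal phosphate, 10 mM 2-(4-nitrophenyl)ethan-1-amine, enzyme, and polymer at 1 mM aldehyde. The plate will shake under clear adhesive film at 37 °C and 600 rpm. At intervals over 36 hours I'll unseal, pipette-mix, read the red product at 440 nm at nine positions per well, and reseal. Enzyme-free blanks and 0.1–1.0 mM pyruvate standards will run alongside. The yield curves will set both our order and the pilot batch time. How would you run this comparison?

Let's work out what one well holds. We have 0.2 µmol of aldehyde and 2 µmol of donor. Each red molecule uses about two donors, one for transamination and one to condense with the resulting aldehyde, so full conversion consumes only a fifth of the supply. Pyridoxal phosphate absorbs somewhat at 440 nm, but should contribute a modest offset. Moderate evaporation also largely cancels in a vertical reading, because concentration rises as the path shortens.

The harder comparison is product against solubility. Full conversion gives roughly 60 µg of a hydrophobic compound, about 0.3 g/L, which forms a red precipitate. We would therefore be reading particles, whose signal depends on their size and location as well as their amount. Mixing and nine read positions average out patchiness, but cannot reverse clumping or recover solid stuck to tips and film. Losing just 1 µg at each of ten openings would remove roughly 15% of the maximum product, your whole decision margin.

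Would the standards correct this? Probably not, because pyruvate is likely to convert within minutes to hours, after which its precipitate ages in plain buffer. The polymer reactions make pigment slowly, in a viscous solution that may disperse or trap it. Equal yields could thus read differently, and enzyme-free blanks have almost no pigment to lose. A fast enzyme's product also suffers more handling, and a plateau could simply mean that clumping and loss balance formation. That puts both the ranking and the batch time at risk.

I am fairly sure this risk matters, though its size is uncertain, so I would make two changes. First, run a separate capped reaction for each time point, standards and blanks included. Second, dissolve all the pigment in that same vessel with a solvent such as DMSO, spin out the polymer, and read the clear liquid diluted into the linear range, accepting the extraction only if the pellet and walls retain no red.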